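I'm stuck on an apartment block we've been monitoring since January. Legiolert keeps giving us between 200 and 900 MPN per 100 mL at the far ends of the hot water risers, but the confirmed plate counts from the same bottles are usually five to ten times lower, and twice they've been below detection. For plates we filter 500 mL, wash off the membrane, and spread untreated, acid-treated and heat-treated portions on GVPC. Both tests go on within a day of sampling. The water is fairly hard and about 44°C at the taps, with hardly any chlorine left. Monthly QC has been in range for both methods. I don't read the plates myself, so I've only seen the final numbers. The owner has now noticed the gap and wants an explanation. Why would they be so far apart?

Most likely the plates are under-recovering. Legiolert often reads higher, and routine QC may not test the whole process in your water. In order, I'd consider:

1. Cells are lost during filtration and wash-off, then to acid, heat and GVPC, especially if already stressed. Spike site water to measure recovery, and compare with direct plating and a membrane placed straight on the agar, including BCYE.
2. Background growth is hiding colonies. Ask the reader for counts and overgrowth notes for each treatment, especially for the two non-detects, and check the volume calculation.
3. Real colonies are being rejected at confirmation. Ask how many were picked, how many failed and why, and retest any doubtful ones by PCR.
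4. Other bacteria are turning Legiolert wells positive. Subculture positive wells onto GVPC and BCYE, then identify what grows.

Start with the worksheets and about ten to twenty wells across several trays. If the wells yield L. pneumophila, the plates are reading low. If most don't, have a reference lab test split samples.

I'd tell the owner that the methods recover different fractions, but both have found Legionella. Water at 44°C with little chlorine allows growth, so control work shouldn't wait. Aim for 60°C storage and at least 50 to 55°C at outlets, with scald protection, and check riser circulation and dead legs.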